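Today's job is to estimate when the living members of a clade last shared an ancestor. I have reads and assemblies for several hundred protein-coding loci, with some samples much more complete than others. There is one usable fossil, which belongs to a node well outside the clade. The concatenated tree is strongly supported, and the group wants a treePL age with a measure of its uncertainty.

The age is roughly the calibration age times crown depth divided by calibrated node depth, measured in substitutions per site. Processing can change that ratio while leaving relationships intact, and resampling one matrix will not expose it. I therefore need two alignments, one codon-aware, each filtered at three sample completeness thresholds that retain the taxa defining both nodes. Each version gets fresh branch lengths, cross-validated smoothing and dated bootstraps under the same calibration. I will choose a preferred estimate by data quality but lead with the spread, labeled a sensitivity range, since it may dwarf any single interval.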